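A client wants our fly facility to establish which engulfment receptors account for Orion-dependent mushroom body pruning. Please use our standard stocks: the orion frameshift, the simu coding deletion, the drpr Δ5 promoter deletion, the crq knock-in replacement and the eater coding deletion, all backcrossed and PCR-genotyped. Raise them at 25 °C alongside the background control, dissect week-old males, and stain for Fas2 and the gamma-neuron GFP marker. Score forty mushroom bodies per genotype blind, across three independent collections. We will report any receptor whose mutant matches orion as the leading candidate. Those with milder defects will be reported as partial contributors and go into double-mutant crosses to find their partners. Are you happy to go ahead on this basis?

The reporting rule treats the severity of each mutant as the size of that receptor's contribution, which only works if each allele removes the receptor. I am reasonably comfortable with the coding deletions and the replacement. But drpr Δ5 is a promoter deletion, so an alternative start site could still supply some protein in pupal glia. PCR confirms the deletion without excluding that. I don't know that it leaks, but pruning unfolds over many hours, and even a tenth of normal receptor might clear much of the material in that time. Draper is also the most obvious candidate. If it accounts for the whole Orion effect, a leaky allele could have us calling it partial and hunting for partners that don't exist.

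Sampling worries me less. Forty mushroom bodies might represent only twenty independent flies, giving an uncertainty of about twenty percentage points at worst. That separates a nearly complete defect from a mild one, and more flies would not correct a leaky allele anyway. Backcrossing and blind scoring across three collections deal adequately with background and batch effects. Males suit the X-linked orion mutation, and GFP with Fas2 should distinguish retained gamma axons from later-born lobes. Week-old adults will miss temporary delays, but the orion defect should persist, so that is a fair age for asking what matches it.

The costs are lopsided. One more genotype means about twenty more dissections, plus the time to obtain and backcross it. Double mutants mean months of crosses, some requiring recombination, all resting on the first classification.

I am happy to go ahead once we add a drpr coding null that disrupts all isoforms, in the same background, scored beside Δ5 and orion. Draper's classification, and any double-mutant crosses involving it, will wait for that result. If the null matches orion while Δ5 is milder, we report Draper as the leading candidate.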